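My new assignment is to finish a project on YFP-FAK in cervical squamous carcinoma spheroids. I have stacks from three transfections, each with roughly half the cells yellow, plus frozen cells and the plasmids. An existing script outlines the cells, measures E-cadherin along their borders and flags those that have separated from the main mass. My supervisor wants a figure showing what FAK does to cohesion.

Before running anything, I need to decide what represents these cells without added FAK. Nothing in these stacks does. Even the nonyellow cells have been sharing junctions, matrix and medium with FAK-expressing cells.

That could change the direction of my answer. Expressing cells may keep their E-cadherin inside a nest while the cells around them lose it and leave. If I divided yellow by nonyellow, the falling denominator would make FAK seem to strengthen cohesion in a spheroid that was coming apart.

My work therefore starts at the bench.

1. I will prepare YFP-only and YFP-FAK spheroids side by side in separate wells, with comparable diameters and transfection rates, and image them at the same settings.

2. I will have the script assign each cell a reporter status and an interior, edge or detached position.

3. I will calculate the fraction detached among all cells, yellow cells and nonyellow cells. From each FAK value I will subtract its YFP-only counterpart, which works even if the control value is zero.

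4. I will make those three subtractions for border E-cadherin within each position, since retention in the core could mask loss at the rim. Any normalization to nearby nonyellow cells must come out of the script.

5. I will add vimentin and N-cadherin to catch a partial transition. I will also measure circularity, 4π × area/perimeter², which drops as strands grow out. A blot or total area could barely move despite real changes.

6. I will obtain one set of differences per transfection and use the spread in a pilot to decide how many repeats to run.

The figure will open with the whole-population effect, followed by the two subgroups against their own controls.

I should word the legend cautiously. Support for FAK acting on neighbors is largely qualitative, the mechanism is unknown, and nonyellow cells may once have expressed it. Scoring separately labeled, never-transfected cells mixed with either transfectant would let me check.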